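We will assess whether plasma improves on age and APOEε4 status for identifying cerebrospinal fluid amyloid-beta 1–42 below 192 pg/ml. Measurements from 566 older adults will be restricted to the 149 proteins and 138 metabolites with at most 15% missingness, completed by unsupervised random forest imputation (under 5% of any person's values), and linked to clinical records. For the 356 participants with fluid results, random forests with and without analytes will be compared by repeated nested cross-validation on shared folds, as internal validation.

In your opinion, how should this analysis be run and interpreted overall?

Run the analysis as planned, and read a clear gain over age and APOEε4 as internally validated evidence that plasma adds information about low CSF amyloid.

Shared folds make the comparison paired, and nesting keeps tuning away from the test participants, provided any analyte selection also stays within the training folds. The imputation could in principle create patterns for the classifier to exploit, but it never sees the CSF result and supplies under 5% of anyone's values. It can only echo relationships among the measured analytes, so it is very unlikely to manufacture a meaningful gain, even when performed once on all 566 people.

For the 356 with CSF results, report each model's AUC, calibration, and sensitivity and specificity at a threshold chosen in training. The main result is the paired AUC difference, with an interval that does not treat overlapping folds as independent. An interval above zero supports added value in this population, with its size indicating practical usefulness, while a narrow interval around zero means these analytes add little.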